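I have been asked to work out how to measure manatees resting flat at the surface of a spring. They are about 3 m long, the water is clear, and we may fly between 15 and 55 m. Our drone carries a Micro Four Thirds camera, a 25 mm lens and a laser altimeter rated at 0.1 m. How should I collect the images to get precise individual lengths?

My instinct is to get close, but distance here also sets the scale. Whenever size is calculated from range, approaching the object buys detail while making each centimetre of ranging error count for more.

If my height is off by 0.35 m, a manatee gains or loses nearly 7 cm from 16 m, but only about 2 cm from 45 m. My best-looking pictures could give my least repeatable lengths.

For straight dolphins, this equipment is about two to three times more precise at 40–50 m than at 16 m, probably because effective height error is three or four times the rating. I suspect that manatees will be similar, so I'll start at 45 m and check. I'll photograph a 3 m float in separate hovers at 16, 30, 45 and 55 m, calculate bias and spread at each, and take the most precise height at which bias is acceptable and snout and tail remain distinct.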